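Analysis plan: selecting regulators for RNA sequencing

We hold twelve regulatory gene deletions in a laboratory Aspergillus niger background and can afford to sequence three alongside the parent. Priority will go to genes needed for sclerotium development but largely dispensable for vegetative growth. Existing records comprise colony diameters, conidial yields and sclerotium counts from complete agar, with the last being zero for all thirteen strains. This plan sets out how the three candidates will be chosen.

The existing sclerotium counts will not enter the ranking. A parent that makes none cannot reveal a mutant that has lost the ability. Selection will instead rest on new plates that induce abundant sclerotia in this background.

1. We will prepare malt extract agar (30 g malt extract, 5 g mycological peptone and 15 g agar per litre) with 1% (v/v) Triton X-100. This choice matters most, because supplementing complete or minimal medium with the detergent does not work. Matching plates without Triton will identify mutants that form sclerotia spontaneously.

2. Each 9 cm plate will receive 100 µL of conidia at 250 per mL. This is the low end of the working range of 25–100 spores and eases counting.

3. Plates will be held at 30°C in darkness. Darkness is chosen for consistency and is not known to be necessary.

4. Colony margins will be examined by stereomicroscope on day 6, and again on day 14 to separate delayed from absent development.

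5. Each plate's score will be the sclerotia on well-separated colonies divided by the number of those colonies. We will also record colony density and the fraction of colonies with sclerotia.

6. Diameter and conidial yield will come from separate detergent-free plates. Colony size on Triton will be recorded as well, since detergent sensitivity can imitate a developmental block.

7. We will perform three independent runs, each including the parent on the same medium batch, and compare strains within runs. Supporting evidence for the assay is qualitative, so expected counts and variance will come from our own parent.

8. Runs in which the parent fails will be uninformative. In that event we will test 0, 0.05, 0.1, 0.5 and 1% Triton, and also potato dextrose agar, before proceeding.

Up to three mutants with adequate growth and the largest consistent reductions will advance. We will describe them as impaired in Triton-induced sclerotium formation, making no claim about fertility or the mechanism of induction, which is unknown.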